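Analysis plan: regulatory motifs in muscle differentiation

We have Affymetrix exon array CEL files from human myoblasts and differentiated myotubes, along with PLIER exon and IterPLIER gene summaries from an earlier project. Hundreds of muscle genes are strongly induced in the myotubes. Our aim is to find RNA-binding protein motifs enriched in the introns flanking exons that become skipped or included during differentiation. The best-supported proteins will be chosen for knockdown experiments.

The exon sets will be built from fresh RMA summaries of both exons and genes. IterPLIER exaggerates gene changes relative to PLIER exon changes, so the existing tables would fill the skipped set with induced genes and the included set with repressed genes. Enriched motifs could then merely reflect expression class. We will calculate SI = ΔE − ΔG, the log2 exon change minus the log2 gene change. Motif searching will begin only once SI shows near-zero correlation with ΔG and selected events have been confirmed by RT-PCR.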